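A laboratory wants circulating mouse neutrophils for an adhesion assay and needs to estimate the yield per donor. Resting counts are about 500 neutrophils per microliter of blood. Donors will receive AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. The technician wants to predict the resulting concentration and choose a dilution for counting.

A treated count equals the baseline B plus the net cells added. AMD3100 weakens marrow retention, adding A, while CXCL1 drives egress, adding C. If these contributions sum, fold mobilization is

F = (B + A + C)/B = F(AMD3100) + F(CXCL1) − 1.

Two roughly eightfold responses therefore predict about 15-fold, just under twice either alone. In practice, expect 10- to 14-fold, or 5,000 to 7,000 cells per microliter here. Start with twice the single-agent dilution.

This arithmetic says nothing about survival. Injected simultaneously, these doses can rapidly kill even wild-type donors. The yield estimate applies to the schedule that has been tolerated: **give AMD3100, wait 20 minutes, then inject CXCL1.**

Because evidence of lethality is sparse and laboratories differ, check that schedule in a few donors under continuous observation, with preset humane endpoints. Stop and reassess if they show distress. Measure B before dosing, then count at one, two and three hours after CXCL1, alongside controls given matching vehicle injections. Choose the harvest time from the absolute counts.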